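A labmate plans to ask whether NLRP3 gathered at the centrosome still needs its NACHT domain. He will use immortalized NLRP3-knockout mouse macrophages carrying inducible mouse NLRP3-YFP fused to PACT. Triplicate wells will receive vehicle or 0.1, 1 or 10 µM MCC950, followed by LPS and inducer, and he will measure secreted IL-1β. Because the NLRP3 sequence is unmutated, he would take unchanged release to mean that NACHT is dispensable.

He should expect a nearly flat curve, but it will not support that conclusion. This clustered, trigger-free fusion resists MCC950 even when the drug is present before the protein is made. The likely reason is that clustering loosens the closed NACHT conformation that MCC950 holds in place.

The deciding experiment is to disable ATP binding with a Walker A mutation in the same fusion. If release disappears at similar expression, which he can compare by YFP, signaling still needs NACHT.

For inhibited wells, he should use 0.5–2.5 µM oridonin, 1.56–6.25 µM CY-09 or 0.1–0.5 µM RRx-001, all of which suppress this construct. He should dose half an hour ahead of LPS and inducer, run the ELISA on supernatants taken about 11 hours later, and report 100 × treated/vehicle for each construct. Nigericin-stimulated wild type will verify each drug, and a trimerized pyrin domain, which lacks NACHT, must be spared at the chosen dose.

I recommend switching to oridonin and letting the Walker A mutant answer the NACHT question.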